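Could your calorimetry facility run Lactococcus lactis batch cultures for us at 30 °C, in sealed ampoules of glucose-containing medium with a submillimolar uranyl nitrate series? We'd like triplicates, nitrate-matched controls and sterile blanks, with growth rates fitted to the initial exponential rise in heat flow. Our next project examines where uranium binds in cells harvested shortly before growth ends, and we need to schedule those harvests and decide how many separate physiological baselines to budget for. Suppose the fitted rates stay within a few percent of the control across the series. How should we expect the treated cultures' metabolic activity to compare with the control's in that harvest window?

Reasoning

The measurement is well suited to sealed ampoules, since L. lactis ferments and does not need oxygen. Nitrate-matched controls cover the counterion, sterile blanks cover abiotic heat, and radioactive decay contributes negligible heat with natural or depleted uranium at these concentrations.

The harder step is extending an early growth rate to a late harvest. One rate summarizes toxicity well when the cells and their exposure stay constant. The initial exponential fit describes a sparse culture with abundant sugar near its starting pH. Shortly before growth ends, the cells are instead limited by accumulating lactic acid, dwindling nutrients or both. A treatment that impairs acid tolerance or nutrient uptake could leave the early rate untouched and still change this phase substantially. The exponent also says nothing about heat output per cell, since a constant factor drops out of the fit.

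Exposure is unlikely to stay constant either. Near neutral pH, phosphate and organic components of the medium can bind or precipitate much of the uranyl. As the culture acidifies and lactate accumulates, uranium can redistribute among precipitates, soluble complexes and cell surfaces. Matching early rates could therefore reflect low initial availability, just when the cells are best able to cope. Strong buffering would lessen this shift, but none is specified.

The treated cultures should therefore not be assumed to match the control at harvest. A concentration-dependent difference is a substantial risk, most plausibly lower peak heat flow and an altered decline. Its size and even its direction are uncertain, because stress can also raise energy expenditure per cell.

Run the series as proposed, but record the complete heat curves and schedule each harvest from its own curve, at a comparable fraction of total heat released. Budget a separate physiological baseline for each concentration and the control, merging them only where the late curves agree.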